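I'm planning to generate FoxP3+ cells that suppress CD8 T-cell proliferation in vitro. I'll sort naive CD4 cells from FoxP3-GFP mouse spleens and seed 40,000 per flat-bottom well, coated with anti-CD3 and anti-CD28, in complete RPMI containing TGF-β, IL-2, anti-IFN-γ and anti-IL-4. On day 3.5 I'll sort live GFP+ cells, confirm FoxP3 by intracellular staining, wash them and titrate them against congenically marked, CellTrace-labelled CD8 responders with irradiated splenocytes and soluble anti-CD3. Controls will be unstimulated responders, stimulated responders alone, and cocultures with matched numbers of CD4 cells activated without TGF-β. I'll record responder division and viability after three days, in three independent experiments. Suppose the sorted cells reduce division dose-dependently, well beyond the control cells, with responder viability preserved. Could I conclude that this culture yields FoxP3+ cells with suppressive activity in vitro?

The proposed claim is a narrow one, requiring that the culture produces FoxP3+ cells and that those cells restrain responder division in a dish. The first possible difficulty is identity. Activation alone can induce FoxP3 transiently in human T cells, but this is much less of an issue in mice. Sorting naive cells limits contamination by existing regulatory cells, and the GFP sort with intracellular staining confirms that the tested population expresses the protein.

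Reduced division could also reflect crowding or competition for nutrients and antigen-presenting cells. Matched numbers of CD4 cells activated without TGF-β test that explanation, and the supposed effect lies well beyond theirs. Those control cells might supply IL-2 and boost proliferation, exaggerating the contrast, but stimulated responders alone provide an independent baseline. Consumption of IL-2 by the FoxP3+ cells would itself be a recognised means of suppression, so it would not undermine the claim.

Carryover of TGF-β deserves consideration because it can inhibit CD8 cells directly. However, sorting and washing dilute the induction medium enormously, and the coated antibodies largely stay on the original plate. Any TGF-β subsequently produced or presented by the cells is part of their activity. Killing could masquerade as suppression, but preserved responder viability argues against it. The congenic marker prevents unlabelled CD4 cells from being mistaken for responders that have diluted their dye.

Induced cells may lose FoxP3 during restimulation, since TGF-β alone does not establish the stable epigenetic state of thymic regulatory cells. That would matter for claims about lineage stability or efficacy in vivo. It does not alter the observation that cells sorted as FoxP3+ suppressed over three days, and the claim does not require proof that FoxP3 itself caused the effect.

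The risk of a misleading result is low, and the experiment can go ahead as planned. Given the supposed outcome, one could conclude with high confidence that this culture yields FoxP3+ cells with suppressive activity in vitro.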